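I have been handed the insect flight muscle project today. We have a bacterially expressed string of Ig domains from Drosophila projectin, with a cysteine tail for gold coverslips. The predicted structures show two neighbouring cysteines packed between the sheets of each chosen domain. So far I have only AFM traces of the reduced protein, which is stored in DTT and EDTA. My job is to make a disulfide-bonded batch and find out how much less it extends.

Those pairs are buried, so peroxide by itself could leave them largely reduced for days. I need copper, which means desalting away the EDTA and DTT first. I will set up 1 mM CuCl₂ with 0.3% hydrogen peroxide overnight, keeping one tube cold and another at room temperature. The tail will oxidize too, so I will follow with 20 mM TCEP for 30–60 minutes on ice, then a sizing column. Well-buried bonds should survive that. I am borrowing conditions from titin, so I must verify intact mass and count shortened steps against untreated protein.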